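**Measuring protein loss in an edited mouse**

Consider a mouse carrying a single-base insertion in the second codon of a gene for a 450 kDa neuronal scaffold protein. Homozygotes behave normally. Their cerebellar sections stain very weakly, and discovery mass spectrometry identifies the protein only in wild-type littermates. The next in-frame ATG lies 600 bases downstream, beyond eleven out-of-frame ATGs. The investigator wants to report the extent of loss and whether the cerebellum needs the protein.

A report of "complete loss without consequence" could be wrong on both counts. Such alleles can retain up to roughly a tenth of normal protein, probably through downstream initiation, despite intervening ATGs and undetected peptides. That estimate rests on one protein, so each gene needs testing.

Begin with qRT-PCR, since a preserved transcript leaves translation plausible. Map the epitopes and domains remaining after the downstream start. Skipping 200 codons removes only about 22 kDa, so the product could look full length. Check whether several antibodies stain the expected cells and compartment.

The deciding control is an independent null, preferably a gene deletion, with its locus verified and its transcript absent. Stain all three genotypes together, including overexposed views of the normally brightest neurons. From unsaturated mean intensities, calculate the residual fraction as (mutant − null)/(wild type − null). Call the staining background only if mutant and null match across replicates.

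Until then, subtract only independent background, such as a no-primary control, report possible residual protein, and leave dispensability open.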